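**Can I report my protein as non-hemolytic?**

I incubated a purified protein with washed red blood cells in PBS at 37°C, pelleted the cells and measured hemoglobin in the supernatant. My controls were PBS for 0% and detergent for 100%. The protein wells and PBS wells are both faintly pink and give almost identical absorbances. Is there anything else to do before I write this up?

**Best answer:** Reporting zero could miss real activity. Washed cells can lyse appreciably in plain PBS, and added protein can protect them. Your protein might prevent that background while causing lysis of its own, leaving the totals equal. So far, you know only that lysis did not exceed buffer.

Repeat with bovine serum albumin (BSA) in the same buffer at matching molarity, also matching by mass if the molecular weights differ greatly. From the absorbances, calculate percent hemolysis as 100 × (test − BSA) / (detergent − BSA). Report PBS separately.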